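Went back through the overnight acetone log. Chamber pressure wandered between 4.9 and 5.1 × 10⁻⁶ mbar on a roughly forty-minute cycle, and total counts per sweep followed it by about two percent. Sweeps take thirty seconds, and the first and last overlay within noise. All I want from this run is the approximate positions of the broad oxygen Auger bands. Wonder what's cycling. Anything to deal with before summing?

No, go ahead and sum them. A pressure swing of two percent either way should move the counts by about that much, and it changes the intensity without moving the bands. Each thirty-second sweep covers only an eightieth of the cycle, so the signal changes by less than 0.2 percent within it, and even that averages out overnight. With the first and last sweeps also overlaying, there is no need to normalise or realign for approximate positions of broad bands.

The cycle is most likely room air conditioning or cooling water, gently changing the temperature of the acetone reservoir or leak valve. Since the counts follow the gauge, the gas density really is varying. If you're curious, compare the pressure log with the hall temperature, but this run doesn't depend on the answer.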